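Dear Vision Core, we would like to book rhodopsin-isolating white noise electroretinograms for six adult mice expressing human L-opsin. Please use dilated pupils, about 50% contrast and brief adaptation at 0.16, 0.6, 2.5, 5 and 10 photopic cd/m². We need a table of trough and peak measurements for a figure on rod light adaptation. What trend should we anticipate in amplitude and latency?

Thank you for the request. A table with fixed columns assumes that the same components exist in every row. When a series carries a system from one operating regime into another, the cells can still be filled with believable numbers, although the headings no longer describe them.

Your first two rows should show the rod pattern, with a trough near 32 ms and a peak near 60 ms, and the response shrinking as light rises. The last three may not continue that trend. There the waveform can swing positive near 15 ms and negative near 40 ms, like an upside-down cone response and nearly as large. Tabulated routinely, it would overstate how much of the ordinary rod response survives. Experience elsewhere is mixed, so treat this as something to verify in your animals.

We suggest booking duplicate rhodopsin and L-opsin runs at each luminance, with matched mean chromaticity, plus a steady-background noise run. We will classify polarity first, against your dimmest rod trace and the corresponding negated L-opsin trace. Please look closely at the duplicates at 2.5 cd/m², where reproducibility can almost vanish. Only levels retaining the rod shape will enter your table and curves, and inverted traces will come unflipped in a separate panel.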